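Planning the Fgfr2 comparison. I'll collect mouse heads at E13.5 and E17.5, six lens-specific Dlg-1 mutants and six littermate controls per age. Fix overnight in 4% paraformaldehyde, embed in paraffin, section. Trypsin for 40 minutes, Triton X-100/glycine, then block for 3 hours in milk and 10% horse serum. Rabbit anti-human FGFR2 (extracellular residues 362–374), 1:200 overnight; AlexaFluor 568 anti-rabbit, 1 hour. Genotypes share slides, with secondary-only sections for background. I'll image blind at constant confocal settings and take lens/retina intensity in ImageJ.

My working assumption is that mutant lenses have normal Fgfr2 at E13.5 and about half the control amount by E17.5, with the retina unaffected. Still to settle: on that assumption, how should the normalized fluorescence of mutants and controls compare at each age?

Residues 362–374 lie in the linker between the third Ig-like domain and the membrane. That matters because the lens also expresses Fgfr1 and Fgfr3, and secondary-only sections won't reveal cross-reaction by the primary. Unchanged off-target signal would pull the mutant/control ratio towards 1. If it made up half the control signal, a true halving would read as 0.75. However, this linker is poorly conserved among the FGFRs, so substantial binding to the other receptors is unlikely, and nothing here points to another lens protein being recognised. I'll keep the antibody and protocol.

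Shared slides and fixed settings make the genotypes comparable, and the unaffected retina is a valid denominator. I'll subtract background from both tissues and compare within each age, with one value per embryo.

At E13.5, mutant and control lens/retina ratios should be about equal. At E17.5, mutants should be clearly lower, at roughly half the control value, or slightly above half if some background remains.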